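Seeing small, scattered groups of bacteria in a squid, you might declare the strain poor at clumping. Yet a strain that behaves this way when carrying a signalling sensor can form large aggregates with a plain fluorescent label. Heavy sensor production is possibly to blame.

You might likewise call a rat hippocampal circuit sparsely wired because paired electrodes detect few connections. Imaging can reveal many more, possibly because nucleotides leaking from electrodes silence synapses. In both cases, what passes for biology may be an effect of observing.

Exercise.

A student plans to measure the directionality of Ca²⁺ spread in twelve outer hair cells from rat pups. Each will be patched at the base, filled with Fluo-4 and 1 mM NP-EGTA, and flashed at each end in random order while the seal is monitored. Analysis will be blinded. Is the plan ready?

Solution. All twelve cells receive a probe that can alter the measured process, so none supplies an untreated reference. The Ca²⁺-binding cage corresponds to the sensor, and the pipette to the electrodes, although here it probably acts by feeding fresh chelator into one end. Spread can be slowed, especially towards the base, suggesting a twofold asymmetry that intact cells lack.

The loading must therefore change, even at the price of defined concentrations. The student should bathe explants in 20 µM each of NP-EGTA AM and Fluo-4 AM, plus 250 µM sulfinpyrazone, for 40 minutes at 37°C, then rinse and flash unpatched cells, comparing directions within batches at similar amplitudes.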